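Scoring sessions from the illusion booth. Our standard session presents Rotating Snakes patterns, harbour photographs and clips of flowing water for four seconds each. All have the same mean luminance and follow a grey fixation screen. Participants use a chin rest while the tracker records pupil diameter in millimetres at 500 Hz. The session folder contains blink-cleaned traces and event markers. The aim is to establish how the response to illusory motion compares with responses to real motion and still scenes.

1. Score the entire four seconds. Subtract each trial's prestimulus baseline and average from onset to offset in every condition. Do not cut the first second or two as light reflex. Categories can part at about 350-500 ms, and illusions can cause a constriction that is already reversing at around one second. A late window inflates their score and may suggest plain dilation.

2. Use pilot traces to justify any trimming. Keeping the shared opening costs little, but if you remove it, cut where the categories stop overlapping. Expect about 350 ms, although this figure is thinly supported. A brighter onset may let the reflex dominate for longer, and overlap does not show that it has finished.

3. Measure the early direction. Fit diameter = a + b × time over approximately 400-650 ms and compare b between categories within participants. A negative slope exposes a constriction even when the dip and rebound average to zero.

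4. Report means for 0-2 and 2-4 seconds, fixing the split beforehand, because long averages weaken brief effects. Include full traces and say whether omitting the first second changes the conclusion, so that readers can judge the window's influence.

5. Inspect absolute diameter wherever a trace flattens. A pupil near 8 mm may simply have little room to widen.

6. Run a control for each illusion. Rearrange its elements so that it appears still while keeping similar luminance, colours and shapes. Match contrast and spatial frequency where possible, since either could explain an early difference.

7. After recording, have everyone rate the motion in every image. Compare those who did and did not see the same image move, which holds its physical features constant. Confirm similar gaze stability, because eye movements could otherwise account for the difference.

8. Report early differences as stimulus-specific unless steps 6 and 7 support a perceptual reading. Evidence for that reading remains limited, and contrast is still a possible cause.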